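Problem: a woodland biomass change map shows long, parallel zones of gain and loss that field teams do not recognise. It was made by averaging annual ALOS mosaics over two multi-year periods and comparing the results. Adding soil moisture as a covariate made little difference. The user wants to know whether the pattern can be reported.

Overlay the acquisition dates. Matching boundaries point to path artefacts. An ineffective moisture covariate does not rule these out, since provider processing has probably weakened that relationship.

To fix them, calculate annual change separately for all early–late year pairs. In moving windows covering several paths, flag path combinations whose change statistics lie outside the local 10th–90th percentiles, and mask those flagged in most windows. Rebuild both composites with years weighted by their unmasked pairs per pixel.

Verify that real clearings survive. This cannot remove an offset affecting an entire period.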